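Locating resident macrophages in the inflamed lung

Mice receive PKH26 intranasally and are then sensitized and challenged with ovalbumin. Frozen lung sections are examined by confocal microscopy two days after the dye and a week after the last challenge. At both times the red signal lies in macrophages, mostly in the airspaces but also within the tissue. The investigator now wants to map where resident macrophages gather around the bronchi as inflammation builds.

Specificity is usually checked on the first and last sections, but these can miss dendritic cells that carry dye only transiently during challenge. Saline controls, monocytes and granulocytes may all look clean too. Section three or four labeled, allergen-exposed lungs a day after the first challenge, and more near the last, alongside labeled saline and undyed allergen controls. Count dye-positive and total dendritic cells, identified as CD11c-positive, MHCII-positive and CD68-low. Evidence for transfer is limited, but if you find it, exclude these cells before mapping. Intranasal dye can also mark cells scored as interstitial macrophages, so record their baseline labeling rather than rejecting those lungs.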